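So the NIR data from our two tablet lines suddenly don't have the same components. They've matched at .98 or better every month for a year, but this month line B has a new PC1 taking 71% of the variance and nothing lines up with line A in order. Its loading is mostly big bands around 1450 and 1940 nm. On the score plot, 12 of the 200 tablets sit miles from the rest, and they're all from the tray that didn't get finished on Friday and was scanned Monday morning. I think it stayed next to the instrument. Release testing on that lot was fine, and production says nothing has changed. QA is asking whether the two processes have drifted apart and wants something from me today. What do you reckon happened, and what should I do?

Those 12 tablets almost certainly picked up moisture over the weekend. The bands at 1450 and 1940 nm are the classic water bands, and a small, extreme cluster can take over PC1 and push the usual components down the order.

Here is what I'd do today:

- Rerun line B without that tray, comparing every component against line A's and ignoring order and sign. I'd expect about .98 again.
- Confirm where the tray sat and whether it was covered, and pull the humidity log. Any tablets from it scanned on Friday should look normal.
- Scan sealed retains from the same lot alongside the 12, then run Karl Fischer or loss on drying on a few of each. Normal retains and wetter tray tablets would confirm exposure.

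If the retains are wet too, investigate drying and packaging. If neither set is wet, check Monday's background scan and instrument checks.

You could tell QA: "The difference is associated with 12 tablets from one tray scanned after a weekend delay. Their spectra are consistent with moisture uptake after sampling. Release testing passed, and we currently have no evidence of process drift. Confirmatory checks are under way."

Keep the original spectra, report both analyses and document the exclusion through your deviation procedure. Adding sealed storage and a maximum hold time to the method should prevent a repeat.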